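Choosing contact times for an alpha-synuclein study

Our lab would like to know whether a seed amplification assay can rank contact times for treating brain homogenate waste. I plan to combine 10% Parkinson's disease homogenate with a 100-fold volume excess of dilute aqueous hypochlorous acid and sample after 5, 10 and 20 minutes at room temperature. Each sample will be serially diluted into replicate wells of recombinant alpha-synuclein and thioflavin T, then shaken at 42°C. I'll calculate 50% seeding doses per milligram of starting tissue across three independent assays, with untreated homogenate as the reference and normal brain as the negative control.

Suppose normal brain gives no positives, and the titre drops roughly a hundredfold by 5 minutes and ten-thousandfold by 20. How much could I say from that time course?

I'm starting from the fact that endpoint seeding assays were developed on prion brain. They rely on seeds that survive handling, titres high enough to dilute away inhibitors, and a substrate that stays able to aggregate. Does Parkinson's homogenate meet those conditions?

Could dilution and incubation alone destroy the activity? Synuclein fibrils are stable at room temperature over this timescale, and the untreated reference is also diluted in aqueous solution. Adsorption or clumping might cost a fewfold, but I would need a 99% loss within five minutes, followed by another 99%. That is implausible, although a diluent-only sample would measure any small contribution.

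The titre gives me more pause, because Parkinson's brain generally offers less range than prion brain. After a ten-thousandfold drop, the endpoint may fall in the most concentrated wells, where leftover hypochlorous acid could oxidise the substrate. However, tissue consumes oxidant, serial dilution reduces it further, and the 20-minute samples should carry no more than the 5-minute ones. If the concentrated wells are positive and the signal fades normally with dilution, inhibition is a poor explanation for the extra hundredfold loss. I would quench with thiosulfate at sampling to fix the contact times, and spike fresh seeds into quenched mixture to confirm recovery.

So I would read this as real, time-dependent inactivation of seeding activity, about two logs by 5 minutes and four by 20. The assay can rank those times, and the 10-minute value can be placed if it differs by more than the assay's resolution, roughly half a log. If all the 20-minute wells are negative, I would report the reduction as a lower bound. The conclusion applies to this oxidant concentration and hundredfold excess, and it does not establish complete inactivation, loss of activity in animals, or equal performance on more concentrated waste.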